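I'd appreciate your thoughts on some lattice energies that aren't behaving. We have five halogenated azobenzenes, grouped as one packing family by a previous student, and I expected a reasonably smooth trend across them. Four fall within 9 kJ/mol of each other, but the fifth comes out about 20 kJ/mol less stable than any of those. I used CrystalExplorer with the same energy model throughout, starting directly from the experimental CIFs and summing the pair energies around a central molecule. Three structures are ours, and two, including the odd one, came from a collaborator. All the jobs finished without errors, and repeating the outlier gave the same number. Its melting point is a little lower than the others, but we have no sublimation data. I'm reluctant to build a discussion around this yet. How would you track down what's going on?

I'd suspect the outlier's CIF first, then the summation. Repeating a job reproduces any input error, and a slightly lower melting point can't validate a 20 kJ/mol gap.

The quickest test is to compare its strongest pair energies, component by component, with those of its closest analogue. One huge repulsion suggests bad atoms, missing pairs suggest a counting error, and generally weaker contacts suggest an expanded or different structure. Then check these in order:

- Inspect the CIF for disorder, missing hydrogens and omitted solvent. Azobenzenes often show pedal disorder, sometimes visible only as odd ellipsoids and an N=N bond well below 1.25 Å. Run each ordered component separately, and confirm that C–H distances are normalised to about 1.08 Å.
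- Check Z′ and the counting. Multiply each pair energy by its multiplicity, sum and halve. With several independent molecules, do this around each and take the average, weighted by their numbers in the cell. Extend the radius to 20 to 25 Å, or until the total changes by less than 1 kJ/mol.
- Compare collection temperatures. A room temperature structure among 100 K ones could cost several kJ/mol, though probably not all 20.
- Consider the halogen. A lone fluoro compound may really bind less strongly because of weaker dispersion. For a lone iodo compound, check which basis set was used, since standard 6-31G(d,p) doesn't cover iodine.
- Test the family assignment with Mercury's Crystal Packing Similarity, allowing molecular differences and using 30 molecules. The student may have grouped structures that only share a stack or layer.

If the gap survives, optimise all five with periodic DFT, such as PBE-D3, and recalculate the lattice energies. A gap that collapses points to the experimental geometry or the pair model, so ask your collaborator for the reflection data and check the refinement. If it persists, it is probably real and worth discussing.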